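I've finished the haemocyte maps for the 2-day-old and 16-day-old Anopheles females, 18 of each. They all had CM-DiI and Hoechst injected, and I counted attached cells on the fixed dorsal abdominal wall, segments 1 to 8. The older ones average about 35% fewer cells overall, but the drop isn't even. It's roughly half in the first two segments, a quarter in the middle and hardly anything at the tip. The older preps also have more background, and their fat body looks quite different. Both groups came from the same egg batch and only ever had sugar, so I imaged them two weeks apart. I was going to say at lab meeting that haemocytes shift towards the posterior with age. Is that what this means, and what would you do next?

Not yet. The posterior gained no cells, so I'd say "fewer labelled haemocytes with age, mostly anteriorly". A decline is plausible, but uneven detection could produce your gradient, since background and altered fat body can hide cells. Flight muscle torn during dissection also takes up CM-DiI and masks cells in segment 1, though this may not differ with age. Age is also confounded with staining day.

First, recount segments 1, 2, 5 and 8 blind in z-stacks from a few preps per age, using confocal if possible. Compare cell brightness with local background. Recovering anterior cells in old females points to masking, while uniformly dim cells suggest poor labelling.

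Then stagger rearing so both ages share a session and freshly diluted dye. Count segment 1 through the dorsal cuticle before dissecting, checking visibility at both ages. Add an independent label, such as fluorescent bioparticles given shortly before fixation, and perfuse separate females to check for detachment. Test the age-by-segment interaction with mosquito as a random effect.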